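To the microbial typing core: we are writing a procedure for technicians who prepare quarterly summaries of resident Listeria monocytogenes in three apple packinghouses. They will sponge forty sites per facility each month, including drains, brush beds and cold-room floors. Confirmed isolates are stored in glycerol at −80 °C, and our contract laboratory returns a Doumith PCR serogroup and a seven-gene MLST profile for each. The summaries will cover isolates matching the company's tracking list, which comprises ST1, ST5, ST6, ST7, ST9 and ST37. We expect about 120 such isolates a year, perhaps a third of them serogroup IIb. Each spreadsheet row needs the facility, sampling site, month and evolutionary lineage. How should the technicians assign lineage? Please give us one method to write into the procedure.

Your technicians will have two results that could give lineage, the serogroup and the sequence type, so I am looking for where either could mislead them between sponge and spreadsheet.

A sponge can pick up several strains, and enrichment can favor one. That affects which isolates you recover, but not the lineage of a purified isolate. Storage at −80 °C will not change it either.

At the contract laboratory, the Doumith PCR reads a few marker genes, and those do not track lineage perfectly. Some lineage III and IV strains, for example, give patterns that can be mistaken for those of the common lineages. That would matter in an unrestricted environmental survey, but your summaries admit only six sequence types, all firmly placed in lineage I or II. Even the large IIb share is unremarkable, since that is the expected serogroup of ST5.

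Could the sequence type itself mislead? Mutation or recombination in one of the seven genes would give a different ST, taking the isolate off your list. It would not plausibly recreate a complete profile from the other lineage. Whole-genome sequencing would help establish whether repeated isolates are one resident strain, but it would add nothing to this column.

That leaves data entry. The technicians already need the ST to decide whether an isolate belongs in the summary, so the same field can fill in lineage automatically, without further testing or judgment.

I am highly confident in a fixed lookup, and would write: "Assign lineage from the MLST sequence type. Record ST1, ST5 and ST6 as lineage I. Record ST7, ST9 and ST37 as lineage II."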